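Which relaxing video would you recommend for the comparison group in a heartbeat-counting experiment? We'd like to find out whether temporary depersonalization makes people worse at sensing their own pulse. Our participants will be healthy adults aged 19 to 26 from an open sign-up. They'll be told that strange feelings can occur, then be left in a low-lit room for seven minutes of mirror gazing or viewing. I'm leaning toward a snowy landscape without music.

People with average or high trait dissociation report more depersonalization/derealization (DPDR) after watching neutral nature footage alone in low light. Absorption goes up too, regardless of trait. An open sign-up will bring in such people, so your snowy landscape would induce some of the state you want to study and could conceal an effect on heartbeat counting.

Hand them a nonfiction magazine article instead, with the same room, lamp and seven minutes. Readers show no detectable DPDR increase at any trait level. Perhaps staying mentally active limits immersed staring, though that is only a guess.

Get trait scores a few days ahead. Ask about DPDR and absorption separately on both sides of the session in each group, because an article still increases absorption in average and high dissociators. Look at how the readers change within each trait band, and check that the mirror produces more DPDR even in the top band.

Try all three activities in your room first, with plenty of average and high scorers. Unless the mirror clearly raises DPDR while both controls stay near baseline, go with the article.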